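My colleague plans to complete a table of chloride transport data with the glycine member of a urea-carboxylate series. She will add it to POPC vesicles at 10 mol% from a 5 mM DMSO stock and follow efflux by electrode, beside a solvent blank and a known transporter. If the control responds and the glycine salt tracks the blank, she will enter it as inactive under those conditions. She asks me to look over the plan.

Her stock is already in DMSO, which makes that reading sound. The negatives that need retesting come from aqueous stocks, since the leucine and phenylalanine relatives work in this assay from DMSO but reportedly not from plain water. Labs disagree about such solvent effects, so she should compare stocks herself if she ever moves to water. Here no water stock is involved, the blank accounts for solvent, and the control will show whether transport is detectable. She should proceed and, if the trace is flat, enter "inactive at 10 mol% from 5 mM DMSO stock".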